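High-glucose medium contains 25 mM glucose, ten times the labelled galactose used to follow glycolipid synthesis in fibroblasts. Cutting that apparent excess reportedly weakens labelling, probably because the cells run short of energy and raw materials. More generally, a pathway can look feeble when it is merely underfed.

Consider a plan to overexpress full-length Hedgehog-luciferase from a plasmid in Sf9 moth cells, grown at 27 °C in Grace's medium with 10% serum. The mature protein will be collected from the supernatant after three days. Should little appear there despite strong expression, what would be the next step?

The plan assumes that a maintenance diet can support intensive synthesis, yet one inadequate nutrient can restrict the whole process. As galactose labelling appears to depend on ample glucose, Hedgehog maturation depends on cholesterol, a reactant in its self-cleavage. Moths, like flies, cannot make sterols. Retained precursor could therefore get Sf9 dismissed as a host unable to release anchored protein. Nothing has been withdrawn here, however, so the remedy must go beyond the standard recipe.

In fly S2 cells, complete medium can leave overexpressed Hedgehog short of cholesterol, and supplementation improves its cleavage and release without improving release of truncated HhN. In Sf9 this remains a suspicion. Test water-dispersible cholesterol at 0, 0.5×, 1× and 2×, before and throughout expression, with HhN and carrier-only controls. If supply is limiting, the processed fraction on blots and the medium-to-lysate ratio should both rise for full-length protein, while the HhN ratio should not.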